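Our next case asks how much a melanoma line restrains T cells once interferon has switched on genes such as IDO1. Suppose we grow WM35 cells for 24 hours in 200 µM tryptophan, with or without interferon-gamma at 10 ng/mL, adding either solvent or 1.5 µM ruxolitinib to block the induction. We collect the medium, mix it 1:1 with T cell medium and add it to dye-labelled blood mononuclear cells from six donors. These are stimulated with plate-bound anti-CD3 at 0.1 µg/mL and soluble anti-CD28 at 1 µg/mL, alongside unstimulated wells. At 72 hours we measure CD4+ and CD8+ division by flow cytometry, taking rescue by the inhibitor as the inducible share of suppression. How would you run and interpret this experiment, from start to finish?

The design assumes that ruxolitinib acts only on the melanoma cells, but it travels with their medium. Little should disappear in 24 hours, so the T cells will receive up to 0.75 µM. Ruxolitinib inhibits JAK1 and JAK2, and IL-2 signalling requires JAK1. Even allowing for serum binding, this dose is around or above the rough range of tenths of a micromolar that inhibits cytokine-driven proliferation. Cells given weak anti-CD3 stimulation will be vulnerable, so direct inhibition is likely to rival or exceed any rescue.

Interferon-gamma also carries over, at up to 5 ng/mL, and could induce IDO1 in the donors' monocytes. This is probably a smaller problem because activated T cells make their own interferon, but it needs a matched control. Finally, fresh medium restores tryptophan, to roughly 12 µM with RPMI even if the tumour medium is exhausted. That can support considerable division, so the assay will mainly detect kynurenine and other stable products and may understate local starvation.

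As written, the ruxolitinib wells will probably show little rescue, or less CD4+ and CD8+ division than the interferon-only wells, even if IDO1 induction is fully blocked. That difference cannot be read as the inducible share. Instead, treat WM35 cells for 24 hours in the four conditions, wash thoroughly, and condition fresh medium without drug or interferon for another 24 hours. Measure tryptophan and kynurenine to confirm that induction and its blockade persist. Include cell-free media with each additive, and check that medium from ruxolitinib-only cells leaves IL-2-induced STAT5 phosphorylation intact. Then mix and stimulate as planned, measuring viability and division index at 72 hours, with unstimulated wells setting the undivided gate. Within each donor, the fall in division between untreated and interferon-treated tumour media measures inducible suppression. Its reversal by ruxolitinib pretreatment shows JAK dependence, while IDO1 knockout or a selective IDO1 inhibitor identifies the part due to IDO1.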